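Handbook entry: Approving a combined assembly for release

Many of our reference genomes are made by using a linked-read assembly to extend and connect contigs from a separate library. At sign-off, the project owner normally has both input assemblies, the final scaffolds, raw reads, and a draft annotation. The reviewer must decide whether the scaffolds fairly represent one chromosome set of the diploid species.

1. Establish the guide's origin. A megabubbles export, perhaps especially from pooled specimens, can pass both alleles into the scaffolds and falsely duplicate most complete BUSCOs. Clean starting contigs are no safeguard.
2. Run BUSCO on every input, intermediate, and final assembly to find where copies enter. Include the annotation, with one isoform per locus, because genome mode can miss duplication.
3. Compare length, excluding scaffolds below 250 bp, against one individual's k-mer estimate. Pooled reads can inflate estimates, and flow cytometry counts unassembled repeats.
4. Map reads to a nonredundant assembly and calculate mean depth per BUSCO, with and without mapping-quality-zero alignments. Divide the median for genes duplicated in the candidate by the median for its single-copy genes. A ratio near one indicates artifacts, while one near two supports real copies worth keeping.
5. If redundancy was imported, rebuild using one pseudohap2 file from one individual, which removes the main source.
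6. Screen that replacement first for duplicated BUSCOs, half-depth regions, and excess length, since haplotigs can survive export. Apply Purge Haplotigs where indicated, then screen again.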